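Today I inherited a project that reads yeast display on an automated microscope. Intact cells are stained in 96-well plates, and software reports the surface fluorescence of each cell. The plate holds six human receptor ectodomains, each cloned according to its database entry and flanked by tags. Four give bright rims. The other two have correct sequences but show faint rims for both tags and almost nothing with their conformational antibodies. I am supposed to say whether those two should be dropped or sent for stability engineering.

I cannot choose either until I have looked at the ends of the inserts. An extracellular annotation can run past the fold into a hydrophobic stretch beside the membrane. That stretch, or a retained native signal peptide, can strongly reduce both tags and nearly abolish conformational binding. The probable cause is retention of the whole fusion inside the cell, which would dim a microscope image just as it dims a cytometer signal.

First, I will compare each insert with its predicted fold and flag hydrophobic residues outside it. Exon junctions give me candidate cuts, provided that I keep structural cysteines and required epitopes. If a segment belongs to the fold, it stays.

Next, I will build versions with and without each suspect segment, omitting the native signal peptide by default, and induce each three times independently. I will fix exposure on a separate, well-displayed control and find cells in brightfield so that dim ones are counted.

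I will measure both tags and two conformational antibodies, then divide each geometric mean by that of the matching trimmed construct. If both tag ratios are low, display is poorer. If the antibody ratios are lower still, folding probably suffers too. Loss of the C-terminal tag alone suggests truncation.

To check the antibodies, I will heat cells for ten minutes at about 45 to 75 °C, cool them, and look for falling binding. Then I will keep whichever version binds and displays best. The evidence for trimming comes from one protein, so each receptor needs its own comparison.

If a trimmed version displays well but still binds weakly, I will mutagenize it at about three nucleotide changes per gene and use a sorter to select for binding relative to display. I will verify hits with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.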